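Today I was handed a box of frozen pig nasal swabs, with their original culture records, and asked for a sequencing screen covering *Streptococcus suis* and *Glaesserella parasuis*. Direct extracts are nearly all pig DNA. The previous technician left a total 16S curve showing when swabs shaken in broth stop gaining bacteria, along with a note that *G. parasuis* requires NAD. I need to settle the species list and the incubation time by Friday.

A rushed screen could call carrier pigs negative because I harvested before their *Glaesserella* had grown. The 16S curve mostly follows the dominant bacteria, so a minority species can keep multiplying after it flattens.

I shouldn't drop a species over its pure-culture needs, either. In cattle swabs, *Histophilus somni* can increase in aerated brain heart infusion with glucose despite its reputed need for CO₂ and supplements, peaking around 14 hours, well after total 16S levels off. That evidence is thin and may not transfer to pigs, so I need my own curves.

I will incubate known-positive and known-negative swabs individually, pelleting 1 mL at the start and every two hours until well past the plateau. Then I will run each species' qPCR on equal DNA inputs. Positives get their own plot, since a majority of negatives could hide their rise. I will harvest when both targets are jointly highest and distinct from the negatives. If *Glaesserella* never rises in known carriers, I will have a real reason to change the broth.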